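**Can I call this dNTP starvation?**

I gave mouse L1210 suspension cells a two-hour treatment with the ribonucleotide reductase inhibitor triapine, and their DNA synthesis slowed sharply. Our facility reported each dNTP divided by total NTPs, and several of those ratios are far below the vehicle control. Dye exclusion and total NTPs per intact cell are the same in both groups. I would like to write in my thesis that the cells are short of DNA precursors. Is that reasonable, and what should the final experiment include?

**Best answer**

Yes, that is reasonable. I would hesitate if your drug blocked replication while leaving ribonucleotide reductase (RNR) working. Continued production with reduced use tends to raise dNTPs, and an apparent shortage can then be misleading. Dying cells lower absolute yields, while expanding NTP pools lower the ratios.

Triapine inhibits RNR itself, so depletion is what you should predict. Your cells are also intact and your denominator has held still. You can use the facility's ratios as they are.

For the final experiment, run a few concentrations and exposure times, including the gentlest that slows DNA synthesis. Measure viability and DNA content for each. Collect equal numbers of cells by gentle filtration into ice-cold 10% trichloroacetic acid containing 15 mM MgCl₂, and have the four dNTPs and four NTPs measured in every extract.

For each dNTP, divide its amount by the NTP sum, and then divide the treated value by the vehicle value. A result of 0.5 means the pool has halved, provided NTPs per intact cell remain level. Confirm that at each new dose. If they move in either direction, use dNTP per intact cell for that condition.

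Next, consider the whole set. A small dip in one nucleotide would be weak evidence, but several large drops alongside slowed replication support restricted supply. Put the absolute amounts beside the ratios, and mention any buildup in early S phase, because cell cycle composition affects population averages.

Labs do not all see the same changes in individual dNTPs, so check that your pattern repeats in independent cultures. On the data you describe, go ahead and write that triapine depleted DNA precursors.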